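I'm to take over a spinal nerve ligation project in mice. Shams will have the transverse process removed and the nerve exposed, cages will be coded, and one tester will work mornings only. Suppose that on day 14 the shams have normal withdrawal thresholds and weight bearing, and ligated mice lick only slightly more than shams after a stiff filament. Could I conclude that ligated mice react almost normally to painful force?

Tester bias is the obvious objection, but the cages are coded and both groups will have the same scar.

What bothers me more is that my only picture of normal comes from animals that have had something substantial done to them. If a reference treatment nudges the outcome the same way as the real one, subtraction removes part of the answer. Immune cells in collagen droplets can drift outward even in the supposedly gradient-free control, possibly because the gel binds attractant, and subtracting that drift understates their migration.

My equivalent of the drift would be tenderness from bone removal. Two weeks after this sham, rats can stand evenly and withdraw at normal forces, yet overreact to painful ones on the operated side. Labs disagree about this, and in mice it is only a suspicion, but I could be calling two hyperalgesic groups nearly normal.

So I couldn't draw that conclusion without checking. I'll add age-matched naive mice and test everyone before surgery and on day 14, with mouse-scaled filaments extending well past threshold. Each gets five applications, graded from 0 for nothing to 4 for licking or biting. I'll take the area under the response curve beyond each paw's preoperative threshold, and call the shams recovered only if the confidence interval excludes a meaningfully larger change than in naive mice.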